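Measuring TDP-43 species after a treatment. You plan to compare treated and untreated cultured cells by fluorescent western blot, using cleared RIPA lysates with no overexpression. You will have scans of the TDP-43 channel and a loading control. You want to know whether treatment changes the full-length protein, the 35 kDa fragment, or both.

**Symptom to watch for.** The 43 kDa band is clear, but nothing appears at 35 kDa. Reading this as "no fragment" or "no effect" is unsafe, because the fragment can change while full-length protein holds steady.

**Check the antibody first.** In SH-SY5Y lysates, Proteintech 10782-2-AP does not reliably reveal the fragment, while Abcam ab57105 shows it faintly. This rests on limited evidence, and labs get differing results, so verify it in your cells.

**Procedure.** Run vehicle, treated and TDP-43 knockdown lysates in duplicate, and probe one set with each antibody. For ab57105, use 1:1,000 overnight at 4°C and a near-infrared anti-mouse secondary. Inspect both blots overexposed. The band you need falls with knockdown and is strong enough in vehicle lanes to stay measurable after your expected decrease. Quantify from unsaturated, background-subtracted raw data, checking for spillover from 43 kDa. Normalize both species to the loading control, and the fragment also to full-length protein.

**Resolution.** Use whichever antibody passes. If both fail, write "undetected" instead of "absent".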